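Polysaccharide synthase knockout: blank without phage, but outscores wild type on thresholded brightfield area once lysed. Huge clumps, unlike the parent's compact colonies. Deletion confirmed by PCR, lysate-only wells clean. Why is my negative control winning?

Your knockout is most likely winning on aggregates that need no matrix. Lysis releases DNA and other polymers that may push or glue cells into large clumps, which the parent may never form. Thresholded area rewards anything dark and spread out, so these outscore compact colonies. Lysate-only wells miss this because they have no cells to lyse.

Use the lysed knockout to define what shouldn't count. Normalise local contrast, apply one fixed threshold, and choose a maximum object area that rejects its clumps but keeps mature parent colonies. Apply this to every well, sum inverted intensity in what remains, and report the clumps separately. In held-out wells, the lysed knockout should score near zero and merged parent colonies should survive, including at nearby cutoffs.

A filter tuned to remove mutant objects can't prove a defect, so check both strains with and without phage:

1. Image before and after two gentle washes. If the clumps leave, washing before scoring may be enough.
2. Add DNase I at about 100 µg/mL, with a few millimolar magnesium and calcium, for an hour at 37 °C alongside a buffer control. Dispersal points to DNA. Also try adding it with the phage, since established clumps can resist digestion.
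3. Stain with SYTO 9 and propidium iodide. Mostly red material supports debris. Intact cells can clump passively, but firm attachment suggests another adhesin or polysaccharide, so restreak survivors and check phage resistance.

If sizes overlap, use a matrix-specific stain or viable counts of attached cells, removing free phage before plating. Crystal violet also stains DNA and debris, so it could fool you too.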